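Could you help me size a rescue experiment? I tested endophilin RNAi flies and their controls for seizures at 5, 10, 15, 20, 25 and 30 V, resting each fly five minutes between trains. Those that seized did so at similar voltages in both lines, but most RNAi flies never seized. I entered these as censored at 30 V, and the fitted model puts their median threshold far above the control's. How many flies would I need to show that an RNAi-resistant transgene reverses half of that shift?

Hold off on the power calculation, because the shift may not exist. Censoring assumes that those flies needed more than 30 V from the outset. Their early, ineffective trains may instead have protected them, an effect that seems to outlast five-minute rests and vary with genotype. Support for it comes from one laboratory, but you can test it directly.

Randomize new RNAi and control flies between your full series and one of just 20, 25 and 30 V, provided 20 V comfortably exceeds your responders' usual threshold. Verify giant fiber responses in flies that never seize. For each series, compare the proportions seizing with Fisher's exact test.

If each line's proportion agrees closely across series, your censored model becomes defensible. If the RNAi flies seize as readily as controls when started at 20 V, discard the fitted shift. The phenotype to rescue is then dependence on the schedule, so test control, RNAi and rescue flies under both, and calculate power from the proportions. Budget generously, since twenty flies per group leaves about ±40 percentage points of uncertainty on how much a genotype gap changes between schedules.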